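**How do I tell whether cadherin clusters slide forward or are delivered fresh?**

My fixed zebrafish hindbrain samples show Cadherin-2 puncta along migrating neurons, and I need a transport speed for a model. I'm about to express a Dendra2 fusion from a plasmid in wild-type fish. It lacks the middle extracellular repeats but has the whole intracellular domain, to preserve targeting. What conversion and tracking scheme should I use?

**Best answer:** Swap that intracellular domain for Dendra2 before tracking anything. A non-adhesive cadherin with an intact tail resembles a dominant negative, probably tying up catenins, so your model could inherit speeds from stalled neurons that look normal.

The protein should run: signal peptide, prodomain, EC1, EC5, transmembrane segment, the first few charged cytoplasmic residues, Dendra2. Despite losing both EC2–EC4 and the tail, this design associates with full-length cadherin and follows it.

It rests on few recordings, and the tail's harm in your exact construct is an inference. Check that bright cells depart, form chains and match unlabeled neighbors in speed and direction, running a dominant negative alongside. Also verify overlap and co-immunoprecipitation with separately tagged intact Cadherin-2.

Now convert a small surface patch, located with a far-red membrane label, and follow it for one migratory step, about 45–60 minutes. Converted clusters advancing along the membrane support sliding, whereas exclusively unconverted arrivals suggest another source. Divide displacement by elapsed time, reporting speed relative to both cell and tissue.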